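Living cells respond to bench procedures, and their responses can be misread as intrinsic properties. When an electrode is sealed onto a cultured neuron, the mechanical disturbance spreads as a calcium signal. Some nearby neurons fire more readily for several minutes and seem livelier than they are.

Handling can also distort a comparison. Candida mutants unable to make trehalose die in saline diluent, probably through osmotic shock. If treated and untreated samples suffer unequally, dividing one colony count by the other misstates the treatment's protection, in either direction.

**Worked case.**

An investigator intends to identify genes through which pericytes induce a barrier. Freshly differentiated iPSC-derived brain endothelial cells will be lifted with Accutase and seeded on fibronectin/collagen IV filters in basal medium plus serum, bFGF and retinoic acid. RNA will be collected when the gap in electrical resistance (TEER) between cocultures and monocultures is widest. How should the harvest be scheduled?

Replating is the disturbance here, as electrode contact is for neurons, and as with the yeast ratio, it cancels only if both groups are equally affected. They are not. Monocultures seeded this way can peak at half their attainable TEER and then decline, whereas pericytes bring about recovery. The widest gap may thus mark the sickest control, yielding repair genes mislabelled as induction genes.

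Waiting suffices for neurons, but these monolayers worsen over days, so the remedy belongs at seeding. Resuspend all the endothelial cells, fresh or thawed, with 10 µM of the ROCK inhibitor Y-27632. Withdraw it from both chambers after 24 hours, start coculture, and follow TEER daily through a pilot week. Schedule the harvest around a gap only if one persists above a high, stable monoculture.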